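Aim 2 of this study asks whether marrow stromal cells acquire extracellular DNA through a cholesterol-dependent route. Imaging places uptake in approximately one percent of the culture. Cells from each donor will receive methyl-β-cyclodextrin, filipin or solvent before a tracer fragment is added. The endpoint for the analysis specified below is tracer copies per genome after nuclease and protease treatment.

A dose qualifies for analysis only if kd/f is much smaller than the anticipated reduction. Here f is the competent fraction, d is the fraction newly admitting impermeant dye during tracer exposure, and k is tracer brightness per leaky versus competent cell.

This rule is needed because slight membrane injury can outweigh rare uptake, probably explaining rises of up to about thirtyfold that survive stripping. Each drug must qualify in stromal cells themselves, as effects differ across cell types. Failed conditions will be reported as uninformative. The rule rests on reasoning, so imaging will cross-check it.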